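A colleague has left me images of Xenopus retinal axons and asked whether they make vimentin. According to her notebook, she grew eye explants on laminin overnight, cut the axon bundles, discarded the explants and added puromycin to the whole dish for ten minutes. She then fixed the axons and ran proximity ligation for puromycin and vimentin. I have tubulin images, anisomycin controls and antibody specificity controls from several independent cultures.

The natural first move is to compare axonal puncta with the anisomycin control and read the excess as local synthesis. I should check whether anything else could have supplied that excess.

With intact neurons, something could. Puromycin reaching cell bodies can produce signal hundreds of micrometres down an axon within a quarter of an hour, and an inhibitor in the bath silences both sources together. In that situation I would need chambers, puromycin on the axonal side alone, and checks for crossover in each direction.

Here, though, the explants were discarded before the puromycin went in, and the retinal cell bodies went with them. Any vimentin they had already exported was finished before the label arrived. Whole-dish labelling is therefore fine.

I will count puncta per tubulin-positive area in comparable axon segments, review the specificity controls, and compare against anisomycin with each culture as a replicate. If the signal is specific and consistently above background, I will tell her that these axons synthesise vimentin. I won't assign exact translation sites, because labelled chains leave ribosomes.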